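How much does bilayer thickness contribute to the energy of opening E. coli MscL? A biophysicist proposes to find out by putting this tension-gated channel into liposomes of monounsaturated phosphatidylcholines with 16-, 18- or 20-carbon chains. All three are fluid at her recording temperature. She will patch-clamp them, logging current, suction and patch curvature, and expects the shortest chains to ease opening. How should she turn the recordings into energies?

A hasty calculation would treat suction as the force on the channel, and so mistake differences in patch shape for differences between lipids. The channel responds to tension, which must be worked out first.

Her lipid choice is sound. Expecting thin membranes to favor expansion goes wrong in nanodiscs, small bilayers confined by scaffold protein. In those, E. coli MscL is closed in DMPC and DOPC, yet flattened and partly expanded in the long, saturated lipid DSPC. Her channels will be in fluid liposomes under a pipette, where shorter chains make opening easier, so the standard derivation applies.

1. A pressure difference p bends the patch to a radius of curvature r. Balancing forces gives the tension, γ = pr/2. Use the magnitude of p in pascals and r in meters.
2. With N channels, each passing current i when open, the leak-subtracted mean current is I = NiP, where P is the open probability. Dividing I by the saturating current therefore gives P.
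3. Approximate the channel as having two states. Opening costs energy ΔG at zero tension and adds area ΔA, so under tension the cost falls to ΔG − γΔA.
4. At equilibrium, the odds of being open are P/(1 − P) = exp[(γΔA − ΔG)/kT], where k is Boltzmann's constant and T is absolute temperature.
5. Taking logarithms gives ln[P/(1 − P)] = γΔA/kT − ΔG/kT. Plotted against γ, this has slope ΔA/kT and intercept −ΔG/kT.
6. Half the channels are open when the two energy terms cancel. Thus ΔG equals the midpoint tension multiplied by ΔA, and subtracting the values for two lipids gives the change in opening cost.

She should prepare the three sets of liposomes as proposed and fit each patch this way.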